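A loop deletion is meant to tell you whether an enzyme needs that loop. But in one DNA-copying enzyme, the customary cut also takes out a hinge residue that touches the DNA. Activity collapses, and the loop looks essential. Put back that single residue, and activity returns.

Similarly, people mutate a membrane protease's catalytic aspartates to ask whether it raises a partner's abundance by cutting. Those residues can also hold and protect the partner, so cutting gets undeserved credit. In both cases, one alteration removes two things, and we count only one.

Now consider a choice in yeast.

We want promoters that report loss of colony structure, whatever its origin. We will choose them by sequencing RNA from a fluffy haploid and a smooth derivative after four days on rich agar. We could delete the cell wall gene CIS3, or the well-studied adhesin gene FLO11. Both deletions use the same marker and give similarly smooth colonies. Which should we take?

Either way, a missing protein represents a missing shape, and any other job that protein does will disappear too. Colony structure is our loop, so what is our hinge? You couldn't deduce this, but deleting FLO11 shifts well over a hundred genes, including its own regulators TEC1 and MGA1, probably through feedback. Those shifts exceed twofold, and deleting CIS3 moves very few genes that far. Choose promoters from flo11Δ, and many would report Flo11 loss while staying unchanged in other smooth colonies.

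So take cis3Δ, with two independent isolates. Its quietness is known from only one background, so confirm that yours keeps most of its FLO11 expression, around 70% of the parent's. Expect a short list of candidates. If you also sequence flo11Δ, keep only the promoters that respond by similar amounts in both mutants.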